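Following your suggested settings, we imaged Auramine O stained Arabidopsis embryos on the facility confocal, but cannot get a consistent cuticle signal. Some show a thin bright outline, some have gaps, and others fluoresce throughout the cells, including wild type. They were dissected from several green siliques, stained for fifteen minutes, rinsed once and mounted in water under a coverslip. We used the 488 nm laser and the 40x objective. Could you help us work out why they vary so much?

The likeliest cause is damage during dissection or mounting. Auramine O isn't specific to cutin, so once inside it lights up cellular lipids. Dissect gently in buffer, support the coverslip with spacers, rinse three times and image promptly.

Mixed stages come next. Even with a continuous cuticle, wild-type embryos only start excluding toluidine blue around mid torpedo. Auramine O may behave similarly, which an age series would show. Tag flowers and compare one stage, starting with fully expanded wild-type embryos that haven't dried.

Gaps can also be optical, where the surface curves out of focus. Take z-stacks at 1 µm steps, collecting about 500 to 550 nm with fixed settings.

To separate these, compare intact, deliberately nicked and unstained wild types at that stage. If only the nicked ones fill, it's damage, while unstained signal is autofluorescence. If intact ones still fill, cut staining to five minutes or dilute the dye tenfold.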